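An excellent purity score suggests that a cell sort has worked. Yet markers that isolate spinal cord glial progenitors yield mostly neurons in embryonic rat dorsal forebrain, where both types carry them. Sorting harder keeps the neurons. Removing cells that share a marker takes some other property, in this case poor adhesion and survival in culture.

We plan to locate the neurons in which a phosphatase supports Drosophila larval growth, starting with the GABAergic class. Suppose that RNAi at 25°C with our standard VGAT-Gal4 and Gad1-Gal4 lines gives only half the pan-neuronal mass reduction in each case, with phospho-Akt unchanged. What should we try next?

Stronger RNAi would resemble sorting harder, since the same markers would still select the same mixtures. We could assign both effects to GABAergic neurons and miss a second site.

These drivers label distinct larval populations, each only partly GABA-positive. VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 lacks and normal phospho-Akt cannot exclude. Our means of separating them is Ilp2 expression.

1. Stain both patterns for Ilp2 and GABA.
2. Knock down the phosphatase with Ilp2-Gal4.
3. Add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, verify IPC protection, and look for rescue against matched controls.
4. If Ilp2-Gal4 and Gad1-Gal4 each give partial effects, combine them. Approaching the pan-neuronal reduction would support additive contributions.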